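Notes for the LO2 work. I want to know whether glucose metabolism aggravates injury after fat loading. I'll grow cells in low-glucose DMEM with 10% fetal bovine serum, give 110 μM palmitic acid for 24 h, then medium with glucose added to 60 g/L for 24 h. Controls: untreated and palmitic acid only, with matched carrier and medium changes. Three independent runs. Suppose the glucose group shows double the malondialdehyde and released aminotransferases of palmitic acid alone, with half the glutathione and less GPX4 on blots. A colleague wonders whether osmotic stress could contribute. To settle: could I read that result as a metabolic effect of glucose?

Glucose at 60 g/L is about 333 mM, against 5.6 mM in low-glucose DMEM. The addition contributes roughly 330 mOsm/L, approximately doubling the medium's osmolarity for 24 h. That is severe hypertonic stress, sufficient by itself to shrink cells, generate oxidants and kill cells. It could plausibly raise malondialdehyde, release aminotransferases and deplete glutathione and GPX4, so it pushes in the same direction as the proposed metabolic effect. Neither control shares this exposure, and three runs would simply reproduce the confounding.

I need a palmitic acid group given about 328 mM mannitol or L-glucose, with osmolality checked. Only injury beyond that control would support a glucose-specific contribution. Better still, I should use 25 to 33 mM glucose with its own matched osmotic control, since 333 mM is far beyond even diabetic blood levels.

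My colleague is right. The result would show that this medium worsens injury after fat loading, but I could not read it as a metabolic effect of glucose.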